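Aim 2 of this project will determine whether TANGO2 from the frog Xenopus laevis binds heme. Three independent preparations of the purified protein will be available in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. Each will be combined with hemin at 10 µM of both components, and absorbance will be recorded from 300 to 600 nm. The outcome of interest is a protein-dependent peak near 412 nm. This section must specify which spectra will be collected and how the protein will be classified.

No negative call will rest on an early scan. For Shewanella oneidensis HtpA, a related protein, the peak takes more than four hours without reductant and is both quicker and larger with 5 mM dithiothreitol. Whether that extends to frogs remains to be seen.

We will therefore scan reactions with and without 5 mM dithiothreitol at zero, 30 minutes, and hourly to six hours. After buffer correction, we will subtract age-matched hemin-only and protein-only controls. A peak that plateaus in either condition, and is absent with an identically treated nonbinding protein, will count as binding.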